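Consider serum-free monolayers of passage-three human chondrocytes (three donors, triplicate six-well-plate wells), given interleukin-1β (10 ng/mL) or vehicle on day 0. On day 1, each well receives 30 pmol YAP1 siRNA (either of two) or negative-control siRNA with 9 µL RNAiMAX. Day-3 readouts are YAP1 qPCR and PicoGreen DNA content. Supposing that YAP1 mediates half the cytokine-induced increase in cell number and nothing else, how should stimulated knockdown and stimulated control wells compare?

Stimulated knockdown wells should contain less YAP1 mRNA and less DNA than stimulated control wells, while staying above the vehicle wells in DNA. If interleukin-1β raised DNA from 100 to 140 arbitrary units, for example, complete loss of YAP1 would give about 120. The actual value should be somewhat higher, because knockdown is incomplete and begins after the cytokine has had a day to act.

Could the siRNAs simply kill cells and mimic that drop? The dose is roughly 12–15 nM in a usual well volume, with an ordinary amount of lipid, and the control wells receive the same transfection. Sequence-specific toxicity would have to affect both independent siRNAs similarly, and it should also lower DNA in the vehicle wells, where YAP1 loss is assumed to do nothing. The design already covers this, and there is little reason to expect it.

Both siRNAs should therefore leave unstimulated DNA content unchanged and remove up to half of the cytokine-induced gain, comparing within each donor.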